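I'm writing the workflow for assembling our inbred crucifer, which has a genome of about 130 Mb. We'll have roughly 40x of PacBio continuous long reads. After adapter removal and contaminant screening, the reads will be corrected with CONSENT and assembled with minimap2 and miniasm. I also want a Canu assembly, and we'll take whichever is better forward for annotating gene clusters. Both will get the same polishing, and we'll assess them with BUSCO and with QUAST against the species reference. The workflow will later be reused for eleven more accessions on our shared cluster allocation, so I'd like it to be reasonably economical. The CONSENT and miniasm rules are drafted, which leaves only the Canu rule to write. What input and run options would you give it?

The CONSENT reads will already exist, and correction is usually a large part of Canu's running time, so passing them in as corrected is a tempting saving across twelve accessions. What matters is whether that would cost you anything in the gene clusters.

Clusters often contain tandem paralogues that differ from each other by less than a raw continuous long read differs from its template. A corrector can therefore recruit reads from the wrong copy and average away the differences. Canu can do this too, but it filters overlaps to favour each read's best matches, and its later stages are tuned to the errors its own correction leaves. If both assemblers receive CONSENT reads, any blended copies reach both, and polishing is unlikely to restore a collapsed gene. You might not notice, since BUSCO measures conserved single-copy genes and QUAST cannot tell a collapse from a real deletion in your accession. Giving Canu the CONSENT reads as though they were raw would keep that risk while paying for correction twice.

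Little else calls for special treatment. A small, inbred genome sequenced with noisy PacBio reads is well within what Canu's defaults handle. There should be few haplotype differences to separate, and 40x does not need the low-coverage settings. Canu already aims to correct the longest 40x, so there is also no surplus to save by downsampling. I would expect hundreds to a few thousand CPU hours per accession, though that is a rough estimate that depends on repeats and hardware.

I would give Canu the adapter-free, contaminant-screened, uncorrected reads and let it correct, trim and assemble them. In a current version, the command is `canu -p sample -d canu/sample genomeSize=130m useGrid=false maxThreads=32 maxMemory=120g -pacbio screened.fastq.gz`, with threads and memory matched to the rule's request. Turning off grid submission keeps Canu inside the job your workflow is tracking. I am fairly confident the independent correction is worth its cost here. Compare the clusters in this first accession before launching the rest, because if one route clearly wins, you can run only that one on the other eleven.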